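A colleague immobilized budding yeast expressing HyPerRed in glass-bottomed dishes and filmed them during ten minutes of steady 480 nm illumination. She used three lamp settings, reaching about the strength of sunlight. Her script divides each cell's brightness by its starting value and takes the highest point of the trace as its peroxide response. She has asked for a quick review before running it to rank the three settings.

Peak height is unlikely to rank these settings, because the traces may have no real peak. Expect a shoulder near 1.0 lasting a couple of minutes, followed by a decline that steepens with lamp power. The script would mostly pick out noise on that shoulder. Although HyPerRed emits red light, blue light bleaches it, and the growing loss can overwhelm the limited brightening from oxidation. The shoulder's length is not well established, so she should read it from her own recordings.

The essential addition is a strain carrying C199S, the variant that does not respond to peroxide, filmed identically at all three settings. She can keep her baseline normalization and apply it to both strains. She should then replace the peak search with R(t) = normalized sensor cell/mean normalized C199S, using the same frame and lamp setting.

Provided both probes bleach alike, R exceeds 1 wherever peroxide has made the sensor fade less. She should rank settings by mean R, showing its uncertainty and both uncorrected traces. The brightest setting can rank first despite losing the most fluorescence.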